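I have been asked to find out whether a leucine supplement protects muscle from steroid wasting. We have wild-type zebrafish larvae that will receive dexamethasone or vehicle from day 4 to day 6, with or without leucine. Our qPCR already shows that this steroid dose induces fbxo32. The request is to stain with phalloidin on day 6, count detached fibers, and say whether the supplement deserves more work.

A quick count could make me dismiss leucine simply because there was no damage for it to prevent. Larvae mostly lie still, so even weakened fibers may stay anchored. I need to get the fish swimming before I fix them.

When dosing ends, I will keep half of each group at 28.5 °C and give the rest one hour at a measured 39 °C, awake, in equal volumes. Then I will record deaths, add 0.2 mg/mL tricaine, and fix in 4% paraformaldehyde at 4 °C for at least 18 hours. I want at least 20 larvae per group across three independent runs, counted blind.

These settings have limited support, so I will pilot them first. Steroid alone should give mild damage after heating, while vehicle fish stay nearly intact. I must also watch their activity, because a supplement that made them sluggish would look protective. If swimming is comparable and fewer fibers tear with leucine, I can report reduced susceptibility to detachment under heat challenge.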